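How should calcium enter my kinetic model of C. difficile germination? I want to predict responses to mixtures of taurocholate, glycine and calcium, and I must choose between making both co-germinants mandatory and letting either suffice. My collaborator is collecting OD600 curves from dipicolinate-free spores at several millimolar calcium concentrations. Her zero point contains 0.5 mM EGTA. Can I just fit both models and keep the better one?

Get a different zero point before fitting. Calcium acts as a co-germinant at high-micromolar to millimolar concentrations, but germination also seems to require a few micromolar, probably as a cofactor. EGTA removes both contributions, which would push your fit toward a mandatory calcium signal even if glycine suffices.

Ask for curves in untreated buffer containing 0.2% taurocholate, 50 mM glycine and no added calcium. Expect a modest fall, roughly 10–15% in an hour, so include ∆cspC spores to account for settling. If germination occurs, your model must allow glycine to work without the calcium signal.

Handle depletion as a separate dataset. Have her titrate 0–50 µM EGTA, with close spacing from 2 to 10 µM. At the lowest dose that nearly abolishes germination, she should compare nothing added, chelator, equimolar CaCl2, and the pair. Rescue with no stimulation from calcium alone justifies a separate permissive term, held constant in ordinary buffer.

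Mark that term as provisional, since no target is known and EGTA binds other metals too.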